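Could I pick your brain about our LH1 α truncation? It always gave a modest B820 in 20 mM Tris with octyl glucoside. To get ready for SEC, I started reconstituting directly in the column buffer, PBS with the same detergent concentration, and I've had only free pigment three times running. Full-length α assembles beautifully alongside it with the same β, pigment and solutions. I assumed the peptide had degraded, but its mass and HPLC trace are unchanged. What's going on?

My bet is the salt in PBS. You've raised the ionic strength from under 0.02 M to about 0.17 M, and even 0.06 M may stop a weak construct assembling. Your truncation was already marginal, while full-length α has enough stability in reserve, so that control doesn't clear the buffer. The mechanism is uncertain, but salt can screen helpful charge interactions, and it lowers the CMC of octyl glucoside, leaving more micelles to dilute the peptides at the same detergent concentration. Alternatively, salt or phosphate may aggregate the truncation, or the pH may have shifted. None of that would change its mass or HPLC trace.

Set up the truncation in your original Tris, Tris plus 150 mM NaCl, 10 mM phosphate without salt, and PBS, all at the original pH and temperature. Failure in both salty buffers points to ionic strength, while failure in both phosphate buffers points to phosphate. If all four work, it was pH. If none does, redissolve a fresh peptide aliquot and check its concentration.

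Meanwhile, dilute a failed sample stepwise with detergent-free PBS and cool it. If B820 appears, you may just need less detergent. Otherwise, spin it and check the pellet for peptide.

The simplest fix is to reconstitute in your original Tris without added salt, and run SEC in Tris with only as much salt as the complex tolerates. That depends on the construct, so first try 0, 10, 25 and 50 mM NaCl on the truncation's preformed B820. Load it concentrated, keep it cool, and monitor both 820 and 777 nm, since a weak B820 can dissociate through dilution on the column.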